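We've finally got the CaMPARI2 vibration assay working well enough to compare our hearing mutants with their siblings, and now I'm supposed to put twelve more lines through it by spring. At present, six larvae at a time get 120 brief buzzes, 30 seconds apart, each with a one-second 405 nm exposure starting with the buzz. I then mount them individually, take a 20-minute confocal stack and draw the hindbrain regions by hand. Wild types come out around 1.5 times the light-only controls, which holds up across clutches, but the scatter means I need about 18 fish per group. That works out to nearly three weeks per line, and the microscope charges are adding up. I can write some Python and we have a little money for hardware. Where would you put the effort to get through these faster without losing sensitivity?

I'd spend the first week on flash timing and shorter scans, since one could reduce the fish you need and the other cuts the cost of each.

1. Optimise the light window. CaMPARI2 can convert best well after the startle ends, so the first half of your exposure may add mostly background. Try 250 ms flashes starting 500 to 750 ms after the buzz, which may improve both contrast and consistency between fish. That lag doesn't hold in every preparation, so compare your protocol with delays of 250, 500, 750 and 1,000 ms in about ten wild types each, with dose-matched controls whose flashes end just before each buzz. The green dip in a few embedded larvae also gives a rough guide. Raise intensity if red becomes too dim. Going from 1.5 to 2 times control would cut the required numbers up to fourfold if scatter stayed constant, though expect a smaller gain.
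2. Scan only the responsive hindbrain. Regional ratios rarely need fine sampling, so try 1 to 2 µm pixels, 5 µm steps, a wider pinhole and minimal averaging, keeping the channels sequential. Aim for three to five minutes, and image the same fish both ways to check sensitivity.
3. Mount in batches. A printed mould for 12 to 24 agarose slots gives consistent orientation and allows unattended imaging with a motorised stage.
4. Automate the regions. Register the green channel to one template with ANTsPy, draw masks once and extract background-subtracted ratios. Validate against your hand-drawn data, and use separate wild types to tighten the masks around responsive areas, since silent tissue dilutes the effect.
5. Convert more fish at once. Spend the hardware money on a stronger 405 nm source and a holder for 18 to 24 larvae, checking that light and vibration are uniform and mixing genotypes across positions. Keep the 30-second interval unless you've shown that shorter ones don't add habituation.

Validate the final protocol on your known mutant and recalculate group size for the smallest deficit you care about. If time is still short, screen all twelve lines by startle video first to set priorities, remembering that normal startle can hide a subtle hearing defect.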